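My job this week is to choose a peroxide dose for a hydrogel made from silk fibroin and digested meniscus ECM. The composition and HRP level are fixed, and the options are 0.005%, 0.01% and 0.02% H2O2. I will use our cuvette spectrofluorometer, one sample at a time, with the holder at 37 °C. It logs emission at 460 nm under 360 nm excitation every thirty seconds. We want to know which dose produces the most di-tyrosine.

The standard routine is to zero on the sample before injection or subtract a cuvette without peroxide, but both assume that the reaction leaves the background alone. With HRP and H2O2 together, ECM can lose fluorescence for around ten minutes. The loss grows with peroxide, the very thing I am varying, so my highest dose could look worse than it is.

Each dose therefore needs its own reacting ECM reference.

First, I will prepare replicate cuvettes of blend, silk alone and ECM alone for every dose, matching component concentrations, HRP and instrument settings. ECM with each peroxide dose but no HRP will reveal drift and whether the loss requires enzyme.

Second, I will record just before injection, resume immediately, and align all runs to injection time. The pre-injection value serves as F(0) if the added volume is negligible. Otherwise I will take the first value after mixing.

Third, I will compute F(t) − F(0) for silk and blend, calling these S(t) and B(t).

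Fourth, I will find when the mean ECM-only trace bottoms out at each dose. That time, tmin, becomes its new zero, so E(t) = F(t) − F(tmin) for later readings. I cannot recover crosslinking during the dip, and will list D = F(0) − F(tmin) alongside the curves.

Fifth, I will overlay B(t) and S(t) + E(t), dose by dose. They need not coincide, since silk might protect ECM fluorescence or form extra crosslinks with ECM. These readings cannot separate the two.

Finally, I will add each dose's D to its blend plateau. If the winner changes, fluorescence has not settled the choice. This is only a rough check, because the loss inside a blend is unknown. I will also confirm separately that the chosen mixture gels.

The ten-minute figure rests on little evidence, so my own traces must set the timing. Wherever they show no dip, the usual baseline is adequate.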